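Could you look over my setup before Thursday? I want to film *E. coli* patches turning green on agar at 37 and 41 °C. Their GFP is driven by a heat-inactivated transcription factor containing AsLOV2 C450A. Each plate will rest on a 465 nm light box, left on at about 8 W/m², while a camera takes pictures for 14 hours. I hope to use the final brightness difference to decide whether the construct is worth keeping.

You could see two dim plates and wrongly discard a good switch. C450A tolerates brief handling light, but hours of blue light can turn such hybrids off. Your dose, 8 W/m² × 50,400 s, is about 400 kJ/m², so expect low output even at 37 °C.

Grow both plates in darkness and photograph them once at the end. Use that pair for your decision. Behavior on agar is less certain than in liquid, so also film a plate at a verified 37 °C, including an insert-free patch, and compare it with its dark counterpart.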